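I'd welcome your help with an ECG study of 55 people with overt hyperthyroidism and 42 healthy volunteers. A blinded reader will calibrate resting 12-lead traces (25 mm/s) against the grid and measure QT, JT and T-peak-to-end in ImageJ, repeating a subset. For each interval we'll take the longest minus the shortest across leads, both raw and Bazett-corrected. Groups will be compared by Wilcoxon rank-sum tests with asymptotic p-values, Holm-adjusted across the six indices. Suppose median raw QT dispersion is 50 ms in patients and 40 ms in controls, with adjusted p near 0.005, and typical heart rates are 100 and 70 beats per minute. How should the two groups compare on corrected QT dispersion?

The difference in heart rate stands out, because Bazett's formula divides each QT by the square root of the RR interval in seconds. With one RR value per trace, it scales the dispersion by that same factor. At 100 beats per minute, RR is 0.60 s and the multiplier is 1.29. At 70, RR is about 0.86 s and the multiplier is 1.08.

You should therefore expect corrected dispersion of roughly 65 ms in patients and 43 ms in controls. These are approximate because each person is corrected by their own rate. The gap grows from 10 ms to about 21 ms, and the rank-sum comparison will probably be at least as significant, although its p-value depends on the individual values.

Could the correction be creating the group difference? It can produce one, since identical raw dispersions of 40 ms would become about 52 and 43 ms at these rates. In your case, though, the patients are already higher before correction, with an adjusted p near 0.005, so the direction of the finding does not depend on Bazett. The additional widening comes from the formula and is no further evidence of uneven repolarisation, because dispersion does not scale with cycle length as QT itself does.

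Corrected QT dispersion should be about 50% higher in the patients. Report it with the heart rates, and use the raw 10 ms difference as your main estimate of the effect.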